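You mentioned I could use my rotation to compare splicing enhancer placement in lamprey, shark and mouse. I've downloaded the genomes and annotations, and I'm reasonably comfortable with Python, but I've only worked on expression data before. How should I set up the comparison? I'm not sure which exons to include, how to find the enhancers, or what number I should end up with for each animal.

I'd measure how enhancer density changes with distance from the splice sites, and report one enrichment ratio per animal, comparing exon ends with exon centres.

1. Take one transcript per protein-coding gene, using the longest coding sequence in all three species. Keep internal, fully coding exons of 150 to 300 bases with canonical splice sites, so ends and centres don't overlap.
2. Extract the sequences with pyfaidx. Check strand and coordinates by confirming AG before each exon and GT after it.
3. Check that human motifs suit each animal. Regress each amino acid's frequency on distance from the boundary over codons 2 to 34. The slopes should resemble those in mouse, with amino acids common in the motifs favoured near boundaries.
4. If so, scan all three with the 238 human RESCUE-ESE hexamers, marking every covered base. Repeat with the stricter INT3 set as a check. Avoid substituting the zebrafish list, whose C-rich motifs may hide or reverse enrichment.
5. Calculate the fraction covered in the first and last 50 bases, omitting the three at each junction, and divide by the fraction covered in the centre. This is your final number, with a 95% interval from bootstrapping genes.
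6. Shuffle synonymous codons within each gene 100 times and recalculate, since protein sequence and composition also produce motifs. Report the observed ratio divided by the mean shuffled ratio as a conservative second test, because it discards enhancer signal carried by amino acid choice.

Start with mouse, where density should rise towards the ends, and plot the profile for each species. Then repeat on shared orthologues from OrthoFinder to check that gene content isn't driving differences. Lamprey coding sequence is very GC-rich and these motifs are human, so a weaker signal there needn't mean fewer functional enhancers.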